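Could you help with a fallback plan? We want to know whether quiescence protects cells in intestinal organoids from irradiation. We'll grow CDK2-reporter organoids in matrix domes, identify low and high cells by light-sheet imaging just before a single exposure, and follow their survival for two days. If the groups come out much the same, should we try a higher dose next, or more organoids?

Before either, consider that your groups are named before a treatment that may divide one of them. Whenever a score combines divergent responses, it can look bland although its components are striking. Neurons driven by alternating current can fire sharply at two opposite phases, for example, yet seem unresponsive when those phases are averaged.

In flat epithelial cultures, DNA damage sends many cycling cells into quiescence, and these outlive cells that carry on. Whether your organoids do this needs checking. If they do, your high group will blend protected and vulnerable cells, and you might abandon a correct hypothesis. More organoids would only measure the shrunken gap more precisely.

Keep the dose, and follow the reporter after irradiation too, about every 12 minutes and through divisions. Calibrate the low threshold on unirradiated organoids. Count and compare three kinds of lineage: already quiescent, newly quiescent and continuously cycling. Early deaths land in the last class by default and exaggerate protection, so repeat the comparison among cells still alive once most switching is over. Then test p21-knockout organoids, with and without irradiation, first verifying that they lack the quiescent population. Extra loss under irradiation would support protection, though p21's other functions prevent proof.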